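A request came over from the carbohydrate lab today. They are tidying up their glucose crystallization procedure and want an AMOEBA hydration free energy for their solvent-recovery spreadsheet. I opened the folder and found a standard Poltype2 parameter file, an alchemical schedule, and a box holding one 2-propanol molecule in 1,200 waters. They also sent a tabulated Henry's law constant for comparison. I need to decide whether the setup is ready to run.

I should keep the normal hydroxyl oxygen quadrupole scaling of 0.7 and run this as usual. The mention of glucose made me pause, because I would restore full gas-phase quadrupoles for that sugar or its 1→4-linked oligomers in dilute water. In those molecules, reduced quadrupoles cost around 1 kcal/mol at each of many hydroxyls, and the total becomes serious.

But the only solute in this box is 2-propanol. It has a single hydroxyl and belongs to the small alcohols that the adjustment was designed around. Undoing it would throw away a useful calibration and probably make hydration too favorable.

I'll confirm that the file carries the usual factor and launch three independent repeats. Each will give me the free energy for removing electrostatics in vacuum, from which I'll subtract the values for removing electrostatics and van der Waals interactions in water. Then I'll convert their Henry's law constant to a free energy in the same standard state and send back the comparison, with the scatter between repeats as my error bar.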